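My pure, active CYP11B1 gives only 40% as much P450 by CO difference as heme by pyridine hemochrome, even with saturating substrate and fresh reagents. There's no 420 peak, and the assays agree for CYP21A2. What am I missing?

You're most likely missing enzyme that hasn't been reduced. Only ferrous heme binds CO, whereas the hemochrome assay counts it all. Dithionite only partly reduces CYP11B1, even with saturating substrate, leaving intact ferric enzyme that gives neither peak.

Replace substrate with 5 mM Cymal-5, a detergent that can allow full reduction (keep it out of activity assays). Check the absolute spectra. A persistent ferric band near 392 nm means reduction is still incomplete, while overall bleaching suggests heme destruction.

Or skip reduction: add 400 µM 11-deoxycorticosterone, confirm a complete shift to about 392 nm, and divide A393 by 0.096 for µM P450 (1 cm path). If CO still reads low, use this or the hemochrome concentration and state that basis, since both can include inactive heme.

You can also try its own electron donors. To about 1 µM P450 with substrate, add 10 µM adrenodoxin, 0.5 µM adrenodoxin reductase and 0.3 mM NADPH in deoxygenated, CO-saturated buffer. Seal the cuvette and scan until the peak stops growing. A larger peak confirms the explanation. Without those proteins, use dithionite with about 1 µM methyl viologen as a mediator.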